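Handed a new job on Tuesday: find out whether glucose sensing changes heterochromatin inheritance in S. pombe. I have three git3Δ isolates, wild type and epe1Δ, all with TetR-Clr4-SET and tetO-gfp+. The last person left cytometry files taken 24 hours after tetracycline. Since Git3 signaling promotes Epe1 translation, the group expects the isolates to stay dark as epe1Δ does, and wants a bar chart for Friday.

I can't interpret those endpoints without untreated cultures. Loss of Git3 increases spreading at a native boundary, yet here it weakens silencing before tetracycline, as low glucose does. Bright cells might never have been properly silenced. That rests on thin evidence, so I'll check all three isolates, setting the off gate at the 99th percentile of GFP-negative cells and overlaying whole distributions with silenced wild-type and unsilenced controls. If they match wild type, I'll divide final by initial off fraction. If they're shifted, division won't equalize their chromatin, and Friday's slide will say "initial silencing defect, inheritance unresolved."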